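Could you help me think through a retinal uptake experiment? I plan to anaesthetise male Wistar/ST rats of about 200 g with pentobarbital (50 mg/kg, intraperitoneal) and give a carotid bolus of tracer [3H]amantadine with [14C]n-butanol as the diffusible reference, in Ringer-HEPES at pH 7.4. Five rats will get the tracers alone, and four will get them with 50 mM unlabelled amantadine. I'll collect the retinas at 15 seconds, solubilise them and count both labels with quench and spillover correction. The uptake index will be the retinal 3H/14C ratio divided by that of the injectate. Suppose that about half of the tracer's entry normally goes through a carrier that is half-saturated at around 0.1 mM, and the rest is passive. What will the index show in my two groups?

The first consideration is whether enough competitor reaches the retina. At 50 mM you are 500-fold above half-saturation, so even a tenfold dilution of the bolus with blood would block about 98% of carrier-mediated tracer entry. Passive entry should continue, provided you adjust the injectate to pH 7.4 after adding the amantadine.

That much drug could also act nonspecifically. As the hydrochloride it adds roughly 100 mOsm/kg, but osmotic barrier opening generally takes solutions above about 1,000 mOsm/kg and longer exposure than a brief bolus. Any leak would also tend to raise amantadine entry, so it would hardly mimic competition. Changes in delivery are largely corrected by butanol, and are unlikely to produce a twofold shift in the ratio during one pass.

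The index also becomes less than proportional to permeability when extraction is high. As a rough illustration, if control extraction were 50%, halving permeability would reduce it to 29%, leaving the index at about 60% of control. That would soften the fall without hiding it.

I expect the five tracer-only rats to show the combined carrier and passive uptake, and the four given unlabelled amantadine to show an index about half as large, perhaps slightly more. The absolute values depend on extraction and butanol washout, so they cannot be predicted from these figures. The drop will reflect saturation of the carrier, and the remainder will be essentially passive entry, with a small contribution from tracer left in the vessels.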